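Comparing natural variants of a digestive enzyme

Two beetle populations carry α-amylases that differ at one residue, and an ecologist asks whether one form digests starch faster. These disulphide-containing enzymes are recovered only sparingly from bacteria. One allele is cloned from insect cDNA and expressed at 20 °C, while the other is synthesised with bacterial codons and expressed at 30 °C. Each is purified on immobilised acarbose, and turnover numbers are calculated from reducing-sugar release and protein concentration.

A measured turnover number reflects a preparation's history as well as its sequence. Codon usage and culture temperature can displace it severalfold, and capture on an inhibitor need not equalise quality. The ecologist should therefore derive one allele from the other by changing a single codon, then express both at a common temperature selected for specific activity. Only a difference exceeding that between independent preparations should be assigned to the residue. How widely enzymes behave this way is poorly established, but producing one allele by both original routes tests it directly.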